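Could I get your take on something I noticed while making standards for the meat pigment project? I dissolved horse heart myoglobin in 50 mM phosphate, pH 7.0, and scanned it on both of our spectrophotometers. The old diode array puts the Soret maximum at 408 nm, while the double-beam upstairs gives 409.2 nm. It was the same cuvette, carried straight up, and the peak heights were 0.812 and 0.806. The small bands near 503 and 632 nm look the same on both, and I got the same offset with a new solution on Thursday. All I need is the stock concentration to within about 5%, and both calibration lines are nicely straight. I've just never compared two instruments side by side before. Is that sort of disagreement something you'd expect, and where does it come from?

Yes, that is ordinary agreement between two spectrophotometers, and either is fine for your standards. The peak heights differ by only 0.7%, well inside your 5%, and a Soret at 408 to 409 nm with bands near 503 and 632 nm is just what metmyoglobin should give at pH 7.

The small differences come from the instruments:

- Wavelength calibration is the likeliest source of the 1.2 nm offset. Each instrument is typically good to about 0.5 to 1 nm, and a fixed error would repeat with a fresh solution, as yours did.
- Diode arrays often report in 1 or 2 nm steps, so a maximum near 409 nm can land on 408. The same shift is hard to notice in the broad, weak visible bands.
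- Bandwidth, blanking and cuvette positioning can easily account for 0.006 in absorbance.

Pick whichever instrument is handier, read at its own maximum, and use it for both standards and samples. With the commonly used coefficient of 188 mM⁻¹ cm⁻¹ for horse metmyoglobin and a 1 cm path, your readings give 4.32 and 4.29 µM in the cuvette, which you then multiply by any dilution factor. Published coefficients vary by more than your instruments do, so record which one you used.

For the meat extracts, remember that they will contain oxy and deoxy forms with different Soret positions. For total myoglobin, either convert everything to the met form with a little ferricyanide (blanking for it, since it absorbs near the Soret) or read standards and samples at 525 nm, where all three forms absorb equally.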